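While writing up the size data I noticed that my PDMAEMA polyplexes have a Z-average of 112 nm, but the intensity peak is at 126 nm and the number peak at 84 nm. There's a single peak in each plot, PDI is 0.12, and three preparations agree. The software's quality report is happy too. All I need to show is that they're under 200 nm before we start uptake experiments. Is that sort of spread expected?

Yes, that spread is expected, and your polyplexes are comfortably under 200 nm. The three values weight the same population differently:

1. The Z-average is an intensity-weighted harmonic mean from the cumulants fit, and is the most reproducible.
2. The intensity peak comes from a separate distribution fit and usually sits a little higher.
3. The number peak is lower because it removes the extra weight given to larger, strongly scattering particles.

Report the Z-average and PDI as mean ± SD across your three preparations, along with the buffer, temperature and N/P ratio. If you include a plot, use intensity, as it involves fewer assumptions than number. A PDI of 0.12 is nicely narrow for polyplexes, so go ahead with the uptake experiments.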